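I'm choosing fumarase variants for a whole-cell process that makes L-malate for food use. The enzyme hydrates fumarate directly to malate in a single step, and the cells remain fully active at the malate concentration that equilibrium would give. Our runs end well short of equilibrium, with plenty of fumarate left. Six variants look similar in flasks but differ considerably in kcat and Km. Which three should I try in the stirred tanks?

Go with the fastest. Saving a tank for a sluggish variant makes sense when an enzyme releases a reactive intermediate that can overwhelm the next step. Yours goes straight to a product the cells tolerate, so the unconverted fumarate is a sound reason to seek more activity.

Compute v = kcat × S/(Km + S) across the fumarate concentrations you expect, and compare kcat/Km too. Run the top three against wild type at equal cell loading, follow fumarate and malate over time, and confirm the leader in a repeat run.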